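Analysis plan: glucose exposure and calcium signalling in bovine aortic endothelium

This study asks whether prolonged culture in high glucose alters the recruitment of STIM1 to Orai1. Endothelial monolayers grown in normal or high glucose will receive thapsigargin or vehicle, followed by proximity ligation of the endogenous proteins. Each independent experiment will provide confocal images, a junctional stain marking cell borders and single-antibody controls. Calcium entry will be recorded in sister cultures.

The primary outcome will be fixed after a pilot in normal glucose and before any comparison of glucose conditions. The pilot will assess spot count, mean spot area and integrated intensity. The measure that most reproducibly separates thapsigargin from vehicle will be adopted, and its effect size will guide replication.

Count cannot be assumed sufficient, because clustering proteins may produce larger spots without additional ones. Laboratories report differing count responses for reasons not yet tested, making local validation necessary.

Compared samples will be processed together with identical amplification and unsaturated imaging. Cells will be outlined from the junctional stain. Following background subtraction, each experiment will use one threshold, based on single-antibody controls and verified to preserve vehicle spots. Analyze Particles will apply a noise minimum without watershed, circularity restrictions or a tight maximum. Mean spot area will equal positive area divided by count, and will be recorded as undefined in spotless cells.

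Depletion responses will be calculated within each glucose condition and compared across independent experiments. Supporting checks will cover threshold sensitivity, agreement of area with intensity and correspondence with calcium entry.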